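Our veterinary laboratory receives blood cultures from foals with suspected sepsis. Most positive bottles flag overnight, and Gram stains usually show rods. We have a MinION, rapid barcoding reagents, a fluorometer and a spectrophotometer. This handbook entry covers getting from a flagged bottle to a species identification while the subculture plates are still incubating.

1. Withdraw 1–1.5 mL of broth within about a day of flagging, and leave the horse cells in it. Growth has usually made the DNA mostly bacterial, so removing host cells would give only about 1.6 times the useful data. It can also leave impurities that kill pores and cost you the run.
2. Extract with the QIAamp BiOstic Bacteremia kit, because it removes inhibitors. Keep its own pelleting and bead beating, but add no preliminary spin, wash or selective lysis.
3. Quantify by fluorometry and read both absorbance ratios, since A260/280 alone can pass an unusable extract.
4. If A260/230 is below 2.2 or A260/280 is below 1.8, clean with 1.8× AMPure XP beads and remeasure. Exclude extracts that still fail, because pooled samples share pores.
5. Barcode 200 ng per sample, sequence, and discard reads mapping to the horse genome. Software filtering puts no pores at risk.

These expectations and empirical cutoffs come from human cultures. Check host fraction, pore survival and agreement with plates on your first few bottles, alongside a negative control.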